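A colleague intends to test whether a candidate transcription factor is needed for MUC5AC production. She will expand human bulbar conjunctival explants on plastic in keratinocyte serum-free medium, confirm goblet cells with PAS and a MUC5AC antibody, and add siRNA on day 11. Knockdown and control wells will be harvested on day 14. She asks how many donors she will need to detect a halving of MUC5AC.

The donor number depends on whether the controls have enough MUC5AC left to halve. Under these conditions, its mRNA drops roughly a thousandfold in about a week and cannot be detected by day 14. By then the full-size protein is almost gone from lysates, yet cells remain positive with both of her stains. Her quality check would therefore pass, and a knockdown with no visible effect could wrongly suggest that the factor is dispensable.

She should first establish the baseline in untreated wells. For each donor, she needs lysates of fresh dispase-isolated cells and of outgrowths at days 7 and 14. She should reduce them, load 12 µg per lane on a 3–8% Tris-acetate gel, and blot for MUC5AC. The quantity to report is the smear near 500 kDa per microgram, as a fraction of the fresh value. Smaller bands are unreliable substitutes.

There is no established pass mark, so she must ask whether half of the remaining signal would be measurable. My recommendation is to drop the day-14 endpoint and run this baseline before committing donors to the knockdown.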